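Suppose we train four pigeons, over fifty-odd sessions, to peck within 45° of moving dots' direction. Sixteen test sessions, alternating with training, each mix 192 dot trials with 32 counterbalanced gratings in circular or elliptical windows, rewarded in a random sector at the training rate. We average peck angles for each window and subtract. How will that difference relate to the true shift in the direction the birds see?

What you physically record is a peck position, which reflects seen direction plus aiming error, position habits and occasional guesses. The 45° tolerance allows broad scatter, but it doesn't itself shrink a shift, because aiming at the seen direction remains the best way to earn food. Counterbalancing and subtraction should remove most fixed position preferences.

The first concern is that randomly rewarded gratings could teach the birds to stop reporting motion. However, probes make up only one trial in seven, pay at the usual rate and favour no direction, while dot trials and intervening training keep rewarding accuracy. To erase an effect, the birds would have to single out gratings and largely abandon a long-practised response that costs them nothing to keep. Modest extra scatter is likelier. Uniform guesses would pull an arithmetic mean of signed errors towards zero, but they leave a circular mean's expected direction essentially unchanged. Well-aimed pecks to circular-window gratings in late sessions would show that the behaviour had held.

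The other concern is that the ellipse could attract pecks along its long axis without altering perceived motion. That could mimic a shift even with counterbalancing, but the birds have never been rewarded for following window shape, so it is unlikely to compete strongly with motion. If there is no perceptual shift, you should see pecks clustered perpendicular to the stripes in both windows and a difference near zero. Lost stimulus control would look different, with pecks unrelated to drift direction.

I would therefore expect the difference to track the true shift in sign and approximately in size, provided you use circular means relative to the grating's drift and align the signs towards the ellipse's long axis. A near-zero difference with well-directed pecks would mean that the window changes their perceived direction little.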